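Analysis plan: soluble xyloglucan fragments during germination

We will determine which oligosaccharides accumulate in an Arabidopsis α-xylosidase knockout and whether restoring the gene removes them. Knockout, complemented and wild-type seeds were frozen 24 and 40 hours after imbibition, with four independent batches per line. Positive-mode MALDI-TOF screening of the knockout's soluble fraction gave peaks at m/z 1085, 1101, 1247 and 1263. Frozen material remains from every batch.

The peaks at 1101 and 1263 will not be pooled with their lighter neighbors as potassium adducts. Free xyloglucan oligosaccharides can be substantially oxidized in germinating seeds lacking this enzyme, so pooling could inflate the unmodified sugar and conceal a major product. The potassium adduct of Hex₄Pent₃ (1101.312) and its oxidized sodium adduct (1101.333) require resolving power above 50,000, which our screen lacks.

1. We will extract seeds in 70% ethanol without glycanase, centrifuge, dry the supernatant and redissolve it in water. An unmodified standard will be processed in parallel to reveal oxidation during handling.

2. Extracts will be separated by size exclusion in 50 mM ammonium formate with 0.1% formic acid and measured by high-resolution negative-mode electrospray. This is the deciding measurement, because deprotonated ions retain an added oxygen but carry no metal.

3. We will search for every expected [M−H]⁻ ion and its partner 15.995 Da higher, including 1061.341 and 1077.336 for Hex₄Pent₃, and 1223.394 and 1239.389 for Hex₅Pent₃. Partners will be sought even where the unmodified ion is undetectable.

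4. Heavier ions will be fragmented. A cross-ring loss of 136 Da (1077 to 941), replacing the ordinary 120 Da, will locate the oxygen on the reducing-end residue. Ions at 131, 149 and 293 will support xylosyl side chains, and 647 and 353 will support the backbone assignment. Identifications without usable fragments will remain tentative.

5. Each form will be integrated separately and normalized to sucrose, provided sucrose is stable across lines and times. We will not report molar proportions without standards, since oxidized sugars may ionize better.

6. MALDI samples will be respotted with excess sodium. A potassium contribution should shrink relative to 1085, although a partial decrease will not exclude a mixture.

For samples measured only by MALDI, 1085 will be a putative sodium adduct, and 1101 will be reported as the oxidized sodium adduct, the unmodified potassium adduct, or both. We will assign no cause or biological role to any oxidation, as neither is known.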